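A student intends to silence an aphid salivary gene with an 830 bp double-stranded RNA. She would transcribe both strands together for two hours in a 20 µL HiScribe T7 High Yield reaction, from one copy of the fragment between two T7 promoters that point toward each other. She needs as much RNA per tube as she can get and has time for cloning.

**What limits her yield?**

Her template does. In this reaction, outward-facing promoters with separate target copies give roughly three to seven times more duplex.

**What should she build?**

She needs, in order, the target, a leftward T7 promoter, a 225 bp spacer, a rightward T7 promoter and the target again, with three terminators at each end. Both copies must share one orientation, or they produce identical strands.

**How should she use it?**

She should verify both copies, linearize the backbone, transcribe, digest with DNase, trim with RNase T1 and purify.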